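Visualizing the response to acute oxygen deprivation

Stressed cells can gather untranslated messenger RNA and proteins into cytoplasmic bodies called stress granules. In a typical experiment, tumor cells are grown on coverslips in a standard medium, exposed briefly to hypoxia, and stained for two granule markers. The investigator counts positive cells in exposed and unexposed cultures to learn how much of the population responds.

The medium can decide the outcome. Neurobasal, DMEM/F12 and many DMEM formulations supply sodium pyruvate, which can suppress hypoxic granules and make responsive cells look unresponsive. About an hour before exposure, therefore, wash both sets of cultures and replace their medium with pyruvate-free, high-glucose DMEM containing glutamine. Expose primary cells to less than 1% oxygen for one hour, or established lines for two, and fix without delay. A majority of glioblastoma cells can respond under these conditions. Because support comes from few cell lines, verify the effect by restoring 1 mM pyruvate in matched cultures.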